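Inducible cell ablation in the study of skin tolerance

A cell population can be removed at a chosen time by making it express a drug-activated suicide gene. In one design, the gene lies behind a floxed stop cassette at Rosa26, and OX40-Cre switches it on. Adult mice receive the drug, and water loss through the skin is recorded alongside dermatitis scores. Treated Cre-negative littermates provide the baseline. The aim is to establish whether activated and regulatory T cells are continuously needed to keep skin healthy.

Ablation reaches wherever Cre has acted, and this knock-in recombines widely in normal epidermis and hair follicles. The drug may therefore breach the barrier by killing keratinocytes directly, which littermate controls cannot reveal. Treat intact animals as targeted in both compartments. Transplant their marrow into irradiated, congenic, Cre-negative recipients, using Cre-positive marrow without the suicide gene for controls. Verify engraftment at eight to twelve weeks, then dose. Rag-deficient recipients prevent surviving host T cells from compensating. Prominent cassette excision in ear DNA is expected and does not establish germline recombination.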